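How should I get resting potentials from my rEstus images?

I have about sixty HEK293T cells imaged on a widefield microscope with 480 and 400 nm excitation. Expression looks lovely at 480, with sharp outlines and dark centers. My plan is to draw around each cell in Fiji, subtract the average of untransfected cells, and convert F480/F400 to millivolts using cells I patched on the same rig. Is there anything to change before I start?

Yes, measure only the plasma membrane. Those dark centers can conceal sensor in compartments that glow at 400 nm and ignore surface voltage. Just 10% extra F400 can make a resting cell read roughly 10 mV too positive, and the excess varies between cells. Untransfected cells lack sensor, so subtracting them leaves it behind.

Trace a thin band on each 480 nm rim, then delete stretches touching internal spots at 400 nm. Divide the background-subtracted means from those same pixels in both channels. Reanalyze your patched cells this way before converting.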